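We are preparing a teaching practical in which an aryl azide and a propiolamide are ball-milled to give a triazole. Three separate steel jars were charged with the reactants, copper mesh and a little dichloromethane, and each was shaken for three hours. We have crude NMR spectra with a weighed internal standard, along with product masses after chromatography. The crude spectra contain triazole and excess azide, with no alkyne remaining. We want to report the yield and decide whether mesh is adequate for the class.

Data like these arise when the mesh supplies active copper during milling and the alkyne, as limiting reagent, is converted into triazole. Each spectrum records how far that process had gone when the mill stopped. With sluggish, bulky pairs, a short run without sodium ascorbate can leave most of the alkyne untouched and make mesh look much worse than it is. One equivalent of ascorbate and 6–8 h of milling would then be worth testing. Here the alkyne is already consumed, so there is no further conversion to gain, and we will analyze the runs as they stand.

For each jar, we will divide the triazole integral per proton by the standard's integral per proton and multiply by the moles of standard. Dividing by the starting moles of alkyne gives the NMR yield. We will calculate isolated yields from the dried masses and report the mean and range of both measures. A gap between them will point to losses in purification. If recovery gives students enough to characterize, we will adopt the three-hour procedure unchanged.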